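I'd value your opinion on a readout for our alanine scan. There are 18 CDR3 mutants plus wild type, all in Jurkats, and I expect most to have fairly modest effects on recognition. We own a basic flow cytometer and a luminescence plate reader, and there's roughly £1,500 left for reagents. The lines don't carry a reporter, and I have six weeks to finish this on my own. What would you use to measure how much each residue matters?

I would measure CD69 by flow across a peptide titration and compare EC50 values. It suits your budget, and dose-response curves reveal modest effects that a single saturating dose hides.

1. Buy CD69 and CD3 antibodies, a viability dye, a dye to label the presenting cells, and peptide if needed. Allow roughly £900 to £1,200.
2. Spend the first two weeks checking surface TCR and piloting wild type from 10 µM to 1 pM. Sort to matched expression if possible, since poor expression can mimic poor recognition.
3. Plan on about 4 hours of stimulation, because CD69 plateaus and mildly impaired mutants can catch up overnight. The best time varies, so include 2, 4, 6 and 20 hours in the pilot and pick one when wild type is above background but still rising.
4. Choose eight threefold or fourfold dilutions around the wild-type midpoint, extending further upwards, plus an unpulsed control. Culture 50,000 Jurkats with 50,000 presenting cells for your chosen time, keeping wild type on every plate.
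5. Run three independent repeats in weeks three to five, leaving week six spare. Single wells need about three plates per repeat, so split these across days if loading tubes by hand.
6. Fit four-parameter curves and report each mutant's log EC50 shift from its same-plate wild type, with confidence intervals and maximum response. Treat shifts below twofold cautiously.

An NFAT luciferase reporter would be better for hundreds of variants, but introducing and validating it in 19 lines would eat your time. IL-2 luminescent assays avoid engineering, but cost more, and Jurkat secretion can be weak.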